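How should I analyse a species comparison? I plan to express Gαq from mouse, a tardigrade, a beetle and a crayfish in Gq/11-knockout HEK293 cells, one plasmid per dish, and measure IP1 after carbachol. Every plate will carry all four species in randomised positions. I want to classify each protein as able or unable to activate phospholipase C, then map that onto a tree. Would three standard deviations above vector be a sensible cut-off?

Best answer: Plate effects shouldn't bias the comparison, given your randomised layout. My concern is that you are drawing a yes-or-no boundary under conditions known to suit just one member of the set. Weaker members can then merge with the blank, where no statistic will recover them. In blood tests for tumour cells, staining that readily finds cells rich in cytokeratin overlooks most of the dim ones, although they contain it too.

Mouse Gαq is your bright cell. If the others get less help from human folding machinery or receptors, your tree could show losses of function that never occurred.

For your animals that is only a suspicion, but there is a precedent. Nematode Gαq can give nothing alone, nothing with the chaperone RIC-8A and nothing with extra M3 receptor, yet signal when given both. Other laboratories' results are mixed, so check each species before fixing a cut-off.

Start with 3 µg Gαq, 2 µg RIC-8A and 0.6 µg M3 per 10 cm dish, and also run each helper singly and neither. Score stimulated minus unstimulated IP1 against the same mixture without Gαq, requiring dose dependence across three transfections. If even the combined mixture stays flat, examine expression and localisation before entering that protein as inactive.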